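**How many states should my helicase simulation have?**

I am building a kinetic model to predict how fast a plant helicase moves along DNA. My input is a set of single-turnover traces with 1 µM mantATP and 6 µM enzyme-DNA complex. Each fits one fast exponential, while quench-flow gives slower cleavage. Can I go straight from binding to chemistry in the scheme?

Measure mantADP's Kd for the enzyme-DNA complex before fixing your scheme. Unless it is well below 6 µM, appreciable product dissociates, and the resulting dimming can offset a modest rise from an intermediate. You could then assign that intermediate's rate to chemistry.

Repeat with an analog giving product occupancy, [E]/([E] + Kd), near one. A rate-limiting isomerization will match cleavage in rate, so test their order using ATPγS bearing the same fluorophore, checking that hydrolysis is negligible. A persistent slow phase justifies a pre-cleavage state. If every diphosphate binds weakly, include release in the fit and leave that state undecided.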